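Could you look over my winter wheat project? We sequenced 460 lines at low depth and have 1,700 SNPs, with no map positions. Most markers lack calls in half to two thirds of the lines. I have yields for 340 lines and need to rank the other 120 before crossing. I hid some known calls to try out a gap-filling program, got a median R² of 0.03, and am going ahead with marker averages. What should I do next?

Reconsider the averages first. Your R² measures recovery of single calls, whereas yield prediction pools faint relationship signals across markers. Imputation tends to beat averages most with gaps as extensive as yours, just where recovery looks worst.

Impute all 460 lines together, without yields, by iterative random forest regression, predicting each marker from the others and leaving values unrounded. Run GBLUP on that matrix and the mean-filled one, using identical, repeated folds of your 340 lines. Rank candidates with whichever better predicts withheld yields, checking within families too. A gain is not guaranteed.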